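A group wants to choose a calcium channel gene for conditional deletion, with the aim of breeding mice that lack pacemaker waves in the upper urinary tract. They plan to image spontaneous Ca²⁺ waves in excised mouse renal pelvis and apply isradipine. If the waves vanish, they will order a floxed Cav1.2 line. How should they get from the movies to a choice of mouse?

The loss of a wave reflects both the channels the tissue needs and everything the drug does to that tissue. A single treatment cannot separate those two unknowns. If all L-type blockers were interchangeable, swapping them would preserve the answer. Yet at 1 µM, isradipine erases detectable waves in mouse renal pelvis, and nicardipine leaves their rate and propagation mostly intact. My own suspicion is that isradipine also inhibits T-type channels. The choice of mouse could therefore turn on the choice of bottle.

To check, give separate preparations isradipine, nicardipine, the T-type blocker TTA-A2 or vehicle. Image ten minutes of baseline and twenty minutes at 1 µM, and express frequency and travel distance relative to baseline. Also track wall movement through tenfold steps from 1 nM to 10 µM, waiting ten minutes before each five-minute recording.

Submicromolar suppression by both dihydropyridines would support pursuing L-type genes, without singling out Cav1.2. If they split, the group should record isradipine-sensitive, nicardipine-resistant waves, assign no channel, and not order the line on this evidence.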